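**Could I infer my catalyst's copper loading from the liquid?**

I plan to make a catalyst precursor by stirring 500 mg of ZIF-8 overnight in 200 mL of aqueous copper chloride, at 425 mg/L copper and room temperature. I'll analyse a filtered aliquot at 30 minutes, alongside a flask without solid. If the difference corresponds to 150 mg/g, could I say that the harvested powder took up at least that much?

**Best answer**

Loss to the glass is the usual objection, but your solid-free flask accounts for it. What concerns me is that contact continues for hours after the measurement. A host that changes structure while soaking can give back what it first collected, so an early value sets no minimum.

Your aliquot describes the half-hour solid, while your catalyst comes from the overnight one. You could overstate its copper content and so understate its activity per copper atom.

Under these conditions, ZIF-8 can lose a fifth to a quarter of its 30-minute uptake, probably because it binds copper weakly and collapses. Not every laboratory sees this, so check your preparation. Take further small aliquots at 1, 1.5, 2 and 6 hours and at harvest, looking for rising dissolved copper. Run diffraction to see whether the product is still ZIF-8. Then weigh the recovered powder, digest a portion, and report the loading from that digest.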